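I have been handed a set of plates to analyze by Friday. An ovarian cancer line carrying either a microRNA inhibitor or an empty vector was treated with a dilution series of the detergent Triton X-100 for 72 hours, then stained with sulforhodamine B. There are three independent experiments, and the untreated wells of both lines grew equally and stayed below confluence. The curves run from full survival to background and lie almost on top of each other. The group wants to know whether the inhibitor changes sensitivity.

These readings come from dye bound to the protein of whatever cells were attached at fixation. The dye cannot tell me whether those cells had a future, so I need to consider whether the killing had time to show.

With carboplatin, I would doubt it. That drug forms DNA adducts slowly, and damaged cells may sit arrested for days, staining alongside true survivors. This is the likely reason that curves can overlap at 72 hours despite substantial resistance. Even with tight replicates, I would ask for a parallel 120-hour exposure before accepting a negative result.

These plates, however, received Triton X-100. At lethal concentrations it breaks membranes within minutes to hours, and the lysed cells lose their contents long before day three. I have no slow killing process to wait for, so the usual analysis will do.

1. I will subtract the cell-free blank from every reading.
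2. I will divide each treated signal by the untreated mean for the same line in the same experiment. The lines grew equally and had room to spare, so growth should not distort the comparison.
3. I will fit a dose-response curve for each line in each experiment and check that the tested doses bracket its IC50.
4. I will calculate IC50(inhibitor)/IC50(vector) for each experiment and take the natural log.
5. I will compute the mean of the three logs and its 95% confidence interval, mean ± 4.30 × SD/√3, then exponentiate the mean and both limits.
6. I will report that ratio and interval together with the exposure time.

If the interval is narrow and includes 1, I will write that the inhibitor had no detectable effect on Triton X-100 sensitivity in a 72-hour assay. I do not need to request any more plates.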